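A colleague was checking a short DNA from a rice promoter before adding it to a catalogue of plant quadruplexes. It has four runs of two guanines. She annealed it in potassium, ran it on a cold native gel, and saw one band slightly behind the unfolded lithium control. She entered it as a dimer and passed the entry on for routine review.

Band position reflects shape as well as size. Loop topology alone can put a one-stranded, two-tetrad quadruplex behind its unfolded strand, among multimers, so her entry should read "unassigned". She should record imino NMR spectra. Several peaks above 12.0 ppm, with all signals lost immediately in D2O, indicate a monomer. Peaks mostly below 11.7 ppm, some surviving overnight, indicate multimers, as does hysteresis in slow melting. She should then dilute DNA and potassium tenfold, separately, because monomer peaks gain relative intensity. Multimers seen in concentrated NMR samples may be negligible on her gel.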